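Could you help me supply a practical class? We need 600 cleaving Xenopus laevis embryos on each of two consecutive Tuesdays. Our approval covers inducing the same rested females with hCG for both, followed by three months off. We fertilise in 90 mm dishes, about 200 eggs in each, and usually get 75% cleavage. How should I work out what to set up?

Your second class draws on animals that have just supplied the first. Whenever a source is used again so soon, how much it gives and how much of that works need separate forecasts. Here the eggs will probably look plentiful, so you could repeat the first week's four dishes and find your students about 200 embryos short.

Expect a similar egg count after seven days, but budget for 0.65 times the first cleavage proportion. The decline has no known cause and is less well supported than the unchanged count, so this is a cautious allowance. Score about 200 eggs per female in week one. If 75% cleave, assume roughly 50% next time and inseminate about 1,200 eggs in six dishes. Use several females, keep their clutches apart, and check cleavage early enough to fertilise more.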